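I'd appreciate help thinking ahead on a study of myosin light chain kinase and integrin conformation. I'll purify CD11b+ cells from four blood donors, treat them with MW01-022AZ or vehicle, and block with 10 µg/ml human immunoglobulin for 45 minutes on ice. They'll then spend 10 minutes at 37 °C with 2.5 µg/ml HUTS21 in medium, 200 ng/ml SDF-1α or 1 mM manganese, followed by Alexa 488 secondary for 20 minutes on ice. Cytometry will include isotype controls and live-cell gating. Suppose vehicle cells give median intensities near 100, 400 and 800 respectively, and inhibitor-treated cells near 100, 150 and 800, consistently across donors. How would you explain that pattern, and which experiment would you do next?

The telling detail is that manganese gives 800 in both groups. HUTS21 recognises an epitope exposed on active β1 integrins, and manganese induces that conformation from outside, bypassing intracellular signalling. If the inhibitor had substantially reduced surface β1 or interfered with staining, that signal should have fallen too. With the baseline also unchanged, the defect lies in the chemokine response, which drops from 300 to 50 above medium, or about 83%. That fits a requirement for MLCK in inside-out activation of β1 integrins by SDF-1α.

Since the link to MLCK rests on one compound, I'd next knock it down with two independent siRNAs, include a nontargeting control, confirm depletion by blot, and repeat the same three stimulations. Read HUTS21 and soluble VCAM-1-Fc binding in parallel samples, omitting the human immunoglobulin block if you detect the ligand with anti-human Fc. If the explanation is right, knockdown should blunt both responses to SDF-1α while sparing manganese, connecting MLCK to both integrin conformation and ligand binding.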